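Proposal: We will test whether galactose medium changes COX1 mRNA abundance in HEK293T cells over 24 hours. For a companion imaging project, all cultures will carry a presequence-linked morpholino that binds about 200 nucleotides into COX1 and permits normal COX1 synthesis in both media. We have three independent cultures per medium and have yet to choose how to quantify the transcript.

Review: You will be measuring an RNA with something bound to it, which gave me pause, because interfering with a message's use can change its level. A morpholino blocking COX1's 5′ end can strongly deplete the mRNA in human cells, possibly through impaired translation. Inhibitor results vary among labs, so anyone using such a blocker should check their own cells.

That concern requires a block, however, and yours binds internally with synthesis intact. Internal binding of this kind doesn't lower the transcript. Ordinary RT-qPCR will do: use DNase-treated RNA, an amplicon downstream of the bound site and a stable nuclear reference, and report galactose relative to glucose as 2^(−ΔΔCt).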